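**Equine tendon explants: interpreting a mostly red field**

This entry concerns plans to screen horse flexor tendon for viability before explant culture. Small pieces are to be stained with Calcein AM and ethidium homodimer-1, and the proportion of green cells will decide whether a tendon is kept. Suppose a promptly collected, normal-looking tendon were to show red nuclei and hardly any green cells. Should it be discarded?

Living tissue can read dead with these dyes. In the outer annulus of bovine discs, direct staining misses most live cells while still marking damaged ones, and collagenase pretreatment raises healthy readings from a few percent to about 90%. Whether tendon behaves likewise is unsettled, so treat a low reading as uninterpretable until you have a live control. A dead control lacks green either way and cannot answer the question.

**Check.** Cut 3–5 mm pieces from the freshest healthy tendon available. Stain half directly, and stain the rest after 1 hour at 37°C in 1 mg/mL Collagenase P in serum-free high-glucose DMEM. Digest and stain a killed piece too. High readings in both fresh groups mean that digestion is unnecessary. Low readings in both call for MTT/DAPI staining to separate real damage from failed labelling.

**Action.** Keep the tendon while you check. When healthy-looking tissue reads this low, the first pattern to look for is high viability in the digested fresh pieces alone, with the killed piece near zero. On seeing it, add digestion to the screen and rescore the tendon.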